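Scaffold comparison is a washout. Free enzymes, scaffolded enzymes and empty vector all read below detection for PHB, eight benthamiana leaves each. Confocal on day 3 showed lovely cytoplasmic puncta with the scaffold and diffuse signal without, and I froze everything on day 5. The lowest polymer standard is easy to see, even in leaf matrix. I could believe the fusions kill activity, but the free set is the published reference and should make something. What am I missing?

Most likely the cytosolic pathway hasn't made enough by day 5, so the scaffold hasn't really been tested yet. PHB builds up slowly there and can be undetectable while fluorescence is at its peak. Check whether the published result used the same host, compartment and harvest day.

1. Accumulation time is my first suspect. Include p19, re-infiltrate the same areas with fresh cultures on day 5, controls too, and harvest on day 13, noting any leaf damage. The second dose is meant to top up fading expression. It's unclear how much it adds over waiting alone, so keep both unless you test them.
2. Acetoacetyl-CoA may be limiting, because the thiolase equilibrium favours cleavage and the mevalonate pathway competes. Try NphT7, which uses malonyl-CoA and is effectively irreversible.
3. One enzyme may be absent or inactive in both sets. Puncta don't demonstrate activity, and your free enzymes may carry tags that the published ones lacked. Blot the frozen day 5 tissue for all three, since by day 13 bands can be gone even in leaves containing PHB. Also try untagged PhaC, as it can be sensitive to C-terminal fusions.
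4. Extraction may be losing polymer, if your matrix standard went in afterwards. Spike dry leaf at the very start to check.

Before repeating all eight replicates, run a three-plant time course at days 5, 10 and 13 with the free set, the NphT7 version and a plastid-targeted positive control. A late signal points to timing, and rescue by NphT7 points to the first step. If only plastids work by day 13, consider moving the scaffold there or making stable lines.

Resume the comparison once the free set is comfortably quantifiable and above empty vector, using opposite halves of each leaf to reduce variation.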